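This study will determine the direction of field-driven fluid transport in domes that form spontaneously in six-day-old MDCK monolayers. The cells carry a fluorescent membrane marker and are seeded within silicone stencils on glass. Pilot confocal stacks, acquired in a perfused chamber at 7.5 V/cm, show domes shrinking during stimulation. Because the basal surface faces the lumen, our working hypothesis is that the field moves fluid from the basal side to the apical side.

The primary analysis will use only domes whose surrounding monolayer is verified to be nearly stationary. A DC field drives collective migration, called electrotaxis, which can deflate a dome even while transport is inward, probably through failure at the rim. More replicates would repeat the wrong sign, and tracking alone would only expose the problem.

1. We will titrate the PI3K inhibitor LY294002 on flat monolayers at 7.5 V/cm, starting near 25 µM and seeking near-zero velocity along the field. Doubling that dose can reverse migration. We will avoid blebbistatin, which relaxes the wall and can exaggerate inflation.
2. We will remove the stencils, since silicone can absorb the drug, preincubate for one hour, and maintain the same concentration in the perfusate.
3. We will run field and sham conditions, each with and without inhibitor, recording one hour of baseline, four of stimulation and three of recovery.
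4. We will acquire 1 µm slices at least every ten minutes, including the neighboring monolayer, and divide each lumen's volume by its baseline.
5. Because stalling can be uneven, we will measure velocity around every dome. A cutoff set from sham motion, blind to volume, will apply to all conditions. Domes above it will be reported separately.
6. We will compare stalled, stimulated domes with drug-treated shams and plot volume change against local speed. We expect deflation to give way to inflation as speed falls, which would contradict our working hypothesis.
7. We will test whether ouabain, bumetanide or CFTR inhibition reduces any inflation. Persistent deflation will count as outward transport only after movement and leaks are excluded.

We will report a direction rather than a rate, because the approach rests on one cell line and one inhibitor that could itself alter transport. Rim failure remains a hypothesis, and the idea that lumens fill whichever surface faces them is provisional.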